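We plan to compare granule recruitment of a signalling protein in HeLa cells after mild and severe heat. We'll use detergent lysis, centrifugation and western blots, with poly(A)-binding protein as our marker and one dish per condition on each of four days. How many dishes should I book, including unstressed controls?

Before counting, notice that your signal must outlast an extraction, which may remove more than intended. Harvesting heart outgrowth with protease probably strips the dish's adhesive coating too, making productive tissue seem exhausted in serum-free medium.

Your lysis might similarly empty the milder granules, and four repeats would only strengthen a false claim that recruitment requires severe heat.

In yeast, native fractionation can lose mild-heat recruits, probably weakly bound ones, while Pab1 still pellets. HeLa cells need their own check, so book 24 dishes, pairing each native dish with one crosslinked after stress. Pilot the yeast conditions first: 1% formaldehyde for an hour on ice, then 0.1 M glycine, before lysis. Look for enrichment over fixed unstressed cells while a cytosolic enzyme stays soluble.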